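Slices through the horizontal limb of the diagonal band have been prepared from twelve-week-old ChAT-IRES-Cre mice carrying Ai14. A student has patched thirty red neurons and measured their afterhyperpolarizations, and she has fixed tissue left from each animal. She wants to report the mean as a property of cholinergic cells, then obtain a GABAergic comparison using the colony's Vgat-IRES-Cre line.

Start with what makes a cell red. Cre removes the reporter's stop cassette irreversibly, so a cross accumulates labeled cells throughout life. Let C be the number of labeled cells that are now cholinergic, and X the number that are not. The chance that a randomly chosen red cell is cholinergic is

P = C / (C + X).

Fluorescence alone supplies only the denominator. To obtain C, she must immunostain for ChAT and count double-labeled cells in the recorded nucleus. A working target is P ≥ 0.95.

A Cre-dependent AAV injected in adulthood removes the part of X caused by earlier Cre expression. In basal forebrain ChAT crosses, X is usually tiny already, so P is near 1, against roughly 0.9 or higher for virus. Either serves once stained. Labs and individual mice differ, so she should measure P herself and reject animals with obvious off-target label.

For Vgat, the unwanted term can be substantial, since a cross can mark most local cholinergic neurons while adult virus marks a few percent. She should therefore inject about 30 nl of Cre-dependent fluorophore AAV into adults, patch four weeks afterward, and obtain that numerator by Vgat in situ hybridization.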